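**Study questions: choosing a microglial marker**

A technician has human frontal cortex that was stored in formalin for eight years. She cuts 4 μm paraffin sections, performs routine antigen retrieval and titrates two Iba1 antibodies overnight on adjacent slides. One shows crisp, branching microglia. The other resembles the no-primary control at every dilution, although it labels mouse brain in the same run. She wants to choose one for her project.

An antibody must reach its target before weak labeling can say anything about its suitability.

**1. When can limited access make a useful antibody look useless?**

This happens in floating sections of long-fixed brain that are 50–100 μm thick. A 72-hour incubation may label only their surfaces, and one or two further rounds of fresh primary often bring out the interior.

**2. Does that explanation fit these slides?**

No, it does not. At 4 μm, all of the tissue lies within a few micrometers of the antibody solution, so there is no deep interior to reach. The successful antibody shows that Iba1 is present, and the mouse control shows that the other reagent and its secondary are active. The ordinary reading holds: that reagent is unsuitable for this human preparation.

**3. What should she do next?**

She should adopt the successful antibody at the dilution that best separates microglia from background. She can then stain the series with her usual retrieval and overnight incubation, including positive and no-primary controls in each batch.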